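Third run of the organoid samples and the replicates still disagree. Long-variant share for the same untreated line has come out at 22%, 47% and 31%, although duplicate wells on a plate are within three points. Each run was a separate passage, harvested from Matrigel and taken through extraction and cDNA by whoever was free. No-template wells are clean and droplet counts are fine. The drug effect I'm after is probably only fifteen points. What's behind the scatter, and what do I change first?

The scatter arises before the PCR, and my first suspect is inconsistent harvesting and cDNA preparation. Degraded RNA, Matrigel carryover and different RT priming can all under-count a long variant. Real differences in organoid maturity between passages come next.

First, have one person remake cDNA from all three stored RNAs in duplicate, with one master mix and equal input, and run everything on one plate. Check RNA integrity too. If the values converge, it was the RT. If the share tracks RNA quality, it was harvest or extraction. If good RNAs still disagree, suspect the cultures, and confirm by extracting one harvest in duplicate.

For new samples, fix the seeding density, harvest day, time since feeding and Matrigel lot. Remove the gel cold for a fixed time, or lyse the domes directly in TRIzol, and aim for a RIN of at least 8. Freeze lysates at −80°C and process them together. Random priming suits short junction assays. If your readout is linkage, use one gene-specific 3′ primer or oligo(dT) alone, and check it on RNA of known integrity, since full-length copying varies between labs.

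Split each passage into vehicle and drug wells and analyse the paired differences, so baseline shifts largely cancel. Start with four to six passages, which should reveal fifteen points if those differences have a standard deviation of about seven or less.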